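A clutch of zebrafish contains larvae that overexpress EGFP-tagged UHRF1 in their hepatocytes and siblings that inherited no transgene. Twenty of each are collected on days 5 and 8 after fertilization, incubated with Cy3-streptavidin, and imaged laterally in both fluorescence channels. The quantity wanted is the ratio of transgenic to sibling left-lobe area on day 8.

Outline transgenics by EGFP and siblings by Cy3, after confirming that the labels agree.

Streptavidin reveals only tissue with enough endogenous biotin. Thus, stained area = f × true area, where f is the fraction that stains, and:

Cy3 ratio = true ratio × (transgenic f / sibling f).

Sibling f stays near one, but UHRF1 drives f toward zero by day 7, so the fractions do not cancel. EGFP needs no biotin. Justify substituting it by tracing day 5 transgenics both ways: exp(mean ln(EGFP area / Cy3 area)) should lie tightly around one. Later agreement is assumed, so verify some day 8 livers anatomically.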